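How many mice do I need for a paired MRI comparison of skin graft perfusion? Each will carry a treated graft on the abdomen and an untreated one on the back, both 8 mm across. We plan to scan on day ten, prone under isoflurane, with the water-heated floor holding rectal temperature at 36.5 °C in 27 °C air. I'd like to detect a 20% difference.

Before estimating a sample size, notice that your two sites lie at opposite ends of a heat flow. Anything warmed through one limited face and cooled through the rest has a hot side and a cool side, however steady its middle is. The smaller the heated face, the greater the imbalance.

Your treated graft is where heat enters, and your control is where it leaves. Local warmth generally raises skin blood flow, so you could credit the treatment with the floor's effect, although young grafts may respond differently from intact skin. More mice would only make that bias more precise.

At normal rectal temperature, a conventional cradle can hold ventral skin at a noxious 44–47 °C while dorsal skin stays around 35 °C. Measure your own with calibrated fiber-optic probes over the pipes and at both grafts, without averaging the sites. Then support the mice on a grid inside a heated chamber with air near 36 °C, and confirm that both grafts and the rectum are within 0.5 °C of target. Alternate which site gets the treatment, and calculate your numbers from the paired variation in a pilot run under those conditions.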